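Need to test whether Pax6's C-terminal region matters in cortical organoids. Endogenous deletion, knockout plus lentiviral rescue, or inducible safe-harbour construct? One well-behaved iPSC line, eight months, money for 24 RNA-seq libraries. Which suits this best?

I'd make the endogenous deletion. Cortical development is very sensitive to Pax6 dose and timing, and only this option keeps native regulation and isoforms. It also fits eight months with one good line.

1. In months one to three, edit with Cas9 RNP and a donor oligo to place a stop before the region, or use two guides for a defined deletion. A stop well upstream of the last exon junction risks nonsense-mediated decay, so in that case remove the coding sequence in frame and keep the native stop. Make a null in parallel as your benchmark.
2. Keep three homozygous deletion clones, three unedited clones from the same process and two nulls. Check karyotype and pluripotency, and confirm copy number at the locus, since a large deletion on one allele can look homozygous.
3. In months four to six, run three independent differentiations of all eight clones side by side. Pool five to ten organoids per clone at about day 30 to 35, giving 24 libraries at roughly 25 to 30 million reads each. Fix spare organoids then and at about day 60 to stain for FOXG1, TBR2, TBR1 and GSX2.
4. Leave the last two months for sequencing and slippage. Model batch, and treat clones as the biological replicates.

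Check truncated protein levels early in a ten-day neural induction, using an N-terminal antibody, because many Pax6 antibodies recognise the C terminus. If the protein is much reduced, a phenotype could simply reflect dose, and heterozygous nulls become a useful comparison. Levels could also rise if the region helps Pax6 repress its own gene, and the extra protein may hide part of the defect. So freeze any deletion-over-null clones from the editing. If homozygotes run about twofold high or more, stain both genotypes and sequence whichever has protein nearer wild type.

An inducible safe-harbour construct in a null background is better when you need to know when the region acts or want to compare many variants, but it needs two editing rounds and can silence during differentiation. Lentiviral rescue suits a quick 2D screen, though its mosaic, uneven expression would be hard to interpret in organoids. If homozygous editing fails, retarget a heterozygous clone.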